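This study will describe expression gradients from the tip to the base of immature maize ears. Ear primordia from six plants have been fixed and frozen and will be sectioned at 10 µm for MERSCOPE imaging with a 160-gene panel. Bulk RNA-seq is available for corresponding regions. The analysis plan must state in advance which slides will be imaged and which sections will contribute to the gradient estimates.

Slides will be eligible once digestion is complete, autofluorescence has decreased and stained nuclei are easily distinguished. Transparency will not be required, because cell walls are likely to persist and that criterion could exclude all usable material.

Autofluorescence will be documented three times at constant settings in the DAPI channel at 10×. The first two images will precede hybridization and bracket 3–8 hours of photobleaching in 70% ethanol. The third will be taken on the imaging day, when high background will trigger 3 additional hours of bleaching before DAPI and PolyT staining is performed and verified.

All embedded samples will receive one day of proteinase K clearing at 47 °C, followed by one to four days without enzyme at 37 °C. Visible tissue will not prompt repeat digestion.

Inclusion in the gradient estimates will depend on per-cell counts, blank barcode frequency, Spearman correlation with bulk data and marker localization. Because this schedule is borrowed from wheat and is not optimized, spare maize sections will be run first to set acceptable levels.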